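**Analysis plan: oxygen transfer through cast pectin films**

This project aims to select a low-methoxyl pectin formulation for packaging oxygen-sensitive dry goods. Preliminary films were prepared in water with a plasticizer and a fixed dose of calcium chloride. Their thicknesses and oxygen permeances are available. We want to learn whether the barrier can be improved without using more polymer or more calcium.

The primary contrast will be chloride versus equimolar calcium propionate, using 1.68 g per gram of anhydrous chloride. Chloride lowers casting pH to about 3.5, where half of pectin's carboxyl groups remain protonated. Propionate raises it toward 4.8 and should reduce oxygen passage, probably by making more carboxylates available for calcium crosslinks. We will record casting pH and compare permeance multiplied by thickness across replicate films at the intended humidity. Because outcomes vary between labs, we will adopt propionate only if this check confirms an advantage.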